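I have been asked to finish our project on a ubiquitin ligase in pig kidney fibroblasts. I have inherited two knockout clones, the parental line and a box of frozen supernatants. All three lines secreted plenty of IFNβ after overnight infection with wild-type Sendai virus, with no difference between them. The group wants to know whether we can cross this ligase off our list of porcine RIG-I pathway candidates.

Would this assay have shown me a partial contribution? It would catch the loss of MAVS, but wild-type Sendai can induce full interferon with a lesser contributor missing. That evidence comes from one adaptor in mouse fibroblasts, so I must check pig cells myself.

Above all, I need other stimuli. I will run established strains lacking the C or V interferon antagonist beside the wild type, matching dose and time. I will add transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins, and use long poly I:C to examine MDA5.

Meanwhile, I can test those frozen supernatants for IL-6, since NF-κB can fail while interferon holds up. If it is low, I will confirm with IκBα transcripts. Normal IRF3 dimers would not clear IRF7, so I also want early and late IFNα measurements, after checking which pig subtypes depend on IRF7.

Any defect should disappear when I restore the ligase and repeat the stimulus that exposed it. If every stimulus and branch looks normal, I will call the ligase dispensable in these cells. Today it stays on the list.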